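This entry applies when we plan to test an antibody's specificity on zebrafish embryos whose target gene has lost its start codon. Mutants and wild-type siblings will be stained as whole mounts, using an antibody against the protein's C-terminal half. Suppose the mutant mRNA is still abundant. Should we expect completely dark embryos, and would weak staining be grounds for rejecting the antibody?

Do not count on dark embryos. In mouse intestine and fibroblasts, Ki-67 start-site mutants can retain a little real protein. Whether a given zebrafish gene does so has to be checked.

1. Confirm the mRNA level by qRT-PCR. A persistent message makes residual protein plausible, because the downstream coding sequence is intact.
2. Record weak staining as unresolved, and never subtract it as a blank. It could be the very protein the antibody is meant to detect.
3. Do not settle the matter by omitting the primary antibody or by discovery mass spectrometry. The first misses that antibody's cross-reactions, and the second can miss scarce protein.
4. Before blaming the antibody, obtain an independent allele lacking the whole coding region. Verify the locus, since deletions can turn out to be rearrangements, and confirm that no transcript remains, including any supplied by the mother.
5. Stain all three genotypes together at the same stage and image them identically, so their intensities are comparable.

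Count signal shared with the null as background. If the weak staining disappears in the null, keep the antibody and record the start-codon allele as a partial loss.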